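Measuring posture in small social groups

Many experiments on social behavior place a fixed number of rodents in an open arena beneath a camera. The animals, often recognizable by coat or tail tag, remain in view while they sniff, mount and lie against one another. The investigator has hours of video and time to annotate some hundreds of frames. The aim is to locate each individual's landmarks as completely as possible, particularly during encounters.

Pose data for groups usually arise in three stages: landmarks are detected, assembled into animals, and linked across frames. Contact confuses the later stages, so multi-animal DeepLabCut omits points and exchanges identities during the encounters of interest. Enlarging the training set does little to repair this.

When individuals look different, single-animal mode can recover more correct points. It predicts every named part, and the names can specify the owner.

1. Provide a visible identity cue. Coat color or a small tail tag is sufficient. For unmarked footage, track about six points per animal in multi-animal mode, correct the swaps, and draw two individually colored points on each animal. Train and predict on the resulting video.
2. Create the project with `multianimal=False`.
3. Define a part for every pairing of individual and landmark, such as `tan_nose` and `gray_nose`. Four animals with twelve landmarks require 48 parts. Confine skeleton links to each individual.
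4. Annotate every animal in each selected frame, sampling contacts generously.
5. Extend the training set in rounds of about 200 frames until held-out accuracy plateaus. Budget for several hundred frames.

Validate on hand-labeled crowded and uncrowded scenes withheld from training. A correct prediction has the proper identity and landmark and lies within a chosen distance. Divide the number correct by all ground-truth points to obtain target match, and by predicted points to obtain prediction match. Base decisions on the former, since the latter forgives omissions. Record misplacement, landmark confusion and identity errors separately, because the first two may grow, and screen for jumps and implausible body lengths.

Gains can be large in the worst crowding and are slight without it. Absent animals still receive coordinates, so those intervals must be removed. Multi-animal mode may be preferable where animals often hide or leave, or where errors cost more than gaps. The supporting evidence is limited, chiefly concerns mice, and does not cover newer crowd-specific models, which makes local validation necessary. The benefit should not be assumed for SLEAP, and unsupervised behavior classification may change little.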